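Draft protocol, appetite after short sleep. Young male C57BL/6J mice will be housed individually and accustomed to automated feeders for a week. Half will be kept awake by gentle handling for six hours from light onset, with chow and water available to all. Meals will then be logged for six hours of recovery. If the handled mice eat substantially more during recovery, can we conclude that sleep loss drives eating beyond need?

Comments. The measurement begins after a period in which the groups may have spent and consumed different amounts. Any intervention that leaves an energy debt can be followed by repayment, which looks like excess if the debt went unrecorded.

Here the unrecorded period is the handling. Mice can lose about 5% of their weight during it, even with chow present, and then eat extra. The draft could therefore mistake catching up for overeating. Conversely, mice that feed heavily while being handled might eat less later and conceal an effect. Reports are inconsistent, with intake during handling ranging from unchanged to more than doubled, so establish what happens in this room before drawing that conclusion.

1. Log intake during handling as well as recovery, allowing for spillage.
2. Weigh each mouse six hours after light onset on two baseline days and on the test day. Express change against its own mean.
3. If handled mice eat extra during the session, match intake or withhold food from both groups. Check weight anyway, as they may still be in deficit.
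4. If weight falls, do not rely on pair-feeding. Add undisturbed mice fasted for the same six hours, adjust the restriction to match the loss, and record their sleep.
5. Consider supplementing another handled group, with a diet-matched sleeping control, and verify that weight holds. Both this and weight matching still need validation.
6. Treat recovery eating as a candidate sleep-loss effect only if it exceeds that of both fed and fasted sleepers, ideally persisting with supplementation.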